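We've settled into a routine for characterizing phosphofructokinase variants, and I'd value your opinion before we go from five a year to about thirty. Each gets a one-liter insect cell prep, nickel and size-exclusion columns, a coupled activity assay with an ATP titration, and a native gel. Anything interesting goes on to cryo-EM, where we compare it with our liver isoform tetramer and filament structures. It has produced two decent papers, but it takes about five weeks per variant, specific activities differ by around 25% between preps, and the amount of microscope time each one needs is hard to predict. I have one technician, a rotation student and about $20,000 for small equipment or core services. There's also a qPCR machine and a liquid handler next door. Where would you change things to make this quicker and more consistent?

I'd add a small-scale screen so that only interesting variants get the full workup. Run batches of six to eight in 50 mL cultures with nickel beads and desalting, always alongside wild type. Validate this on two known variants first.

Put the ATP titrations on the liquid handler, and use the qPCR machine for thermal shifts to flag unstable variants. Include a frozen wild-type reference on every plate to learn whether your 25% comes from the assay or the prep. Standardize dilution and timing too, since dilute PFK dissociates and loses activity.

Spend the money mainly on core services, using mass photometry in place of native gels and negative stain to check filaments. Stain any variant at a filament interface, especially if it melts early, since normal activity and gels can hide lost filaments. If you see mostly tetramers, plan on single-particle picking. Requiring good stain images before cryo-EM should make microscope time more predictable. Confirm hits with two independent, size-exclusion-purified preps.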